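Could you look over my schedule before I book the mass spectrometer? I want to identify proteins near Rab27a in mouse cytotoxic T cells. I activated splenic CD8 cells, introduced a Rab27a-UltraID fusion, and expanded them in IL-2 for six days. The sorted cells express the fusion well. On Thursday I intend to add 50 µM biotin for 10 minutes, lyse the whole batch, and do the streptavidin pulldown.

Hold back most of that batch and titrate first. In expanded primary human T cells, your pulse can leave no detectable labeling, and it can take tenfold more biotin and hours of incubation to get a signal. Mouse cells may behave similarly, but that needs testing.

Leave them in their usual biotin-containing medium, since deprivation can stress T cells. Make 500 µM for 16 hours at 37°C your leading candidate, within a grid of 50 and 500 µM at 2 and 16 hours. Use an aqueous stock. Include untransduced cells and a GFP-UltraID control, equally activated, each with and without added biotin. Wash well before lysis so that free biotin cannot occupy the beads.

Meanwhile, try your original pulse in a cell line to establish that the fusion is active.

Take forward the lowest dose and shortest time whose streptavidin signal clearly exceeds the unsupplemented lane and differs in pattern from the GFP control. Book the instrument once you know that viability, CD69 and cytokine output are unaffected.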